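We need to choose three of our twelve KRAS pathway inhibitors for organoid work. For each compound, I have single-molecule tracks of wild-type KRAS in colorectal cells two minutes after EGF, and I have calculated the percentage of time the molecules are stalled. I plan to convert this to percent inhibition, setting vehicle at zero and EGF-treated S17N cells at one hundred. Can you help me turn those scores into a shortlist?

Replace the S17N anchor with serum-starved or EGFR-inhibited wild-type. Stalling reflects attachment to any slow partner, and after EGF the activator SOS1 stalls about twice as much as the effector BRAF. That is probably why S17N, which holds SOS1 tightly, can stall more than wild-type or even oncogenic KRAS. Your scale would then run backward.

Recalculate each score as 100 × (vehicle − compound)/(vehicle − low reference), using trapped time over tracked time at matched time points.

Next, measure GTP loading by pull-down before rejecting anything. A compound that leaves KRAS stuck on SOS1 could block activation while increasing stalling. Wherever loading is low but stalling stays high, image KRAS and SOS1 in two colors, and compare area-normalized pair distances with those for an inert membrane protein. Deplete SOS1 before asserting that mechanism. Shortlist the compounds that reduce loading most, and use the tracks to suggest how they act.

Findings on S17N vary among labs and may depend on strong SOS1 recruitment, so compare your S17N cells directly with the new reference.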